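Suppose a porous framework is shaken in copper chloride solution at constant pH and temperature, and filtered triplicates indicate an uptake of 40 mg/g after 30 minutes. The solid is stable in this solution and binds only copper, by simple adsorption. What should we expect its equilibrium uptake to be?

Frameworks that are unstable in copper solution can release captured copper. Labs' results differ, so those solids need checking with late samples. This one is stable.

Mass balance gives C = C₀ − qm/V, for starting concentration C₀, uptake q, solid mass m and volume V. As q grows from zero, dissolved copper and free sites dwindle, so binding slows while desorption quickens. Uptake stops rising when the rates match. With the solid and conditions unchanged, nothing shifts that balance, so q(30 minutes) ≤ q(equilibrium). Take 40 mg/g as a lower bound.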